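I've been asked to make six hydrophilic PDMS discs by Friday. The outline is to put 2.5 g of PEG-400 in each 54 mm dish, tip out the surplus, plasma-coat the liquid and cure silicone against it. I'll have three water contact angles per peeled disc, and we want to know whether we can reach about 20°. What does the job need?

The words "tip out the surplus" bother me, because they leave the depth uncontrolled. A quickly drained layer over about 50 μm won't grow a complete skin. I'd get discs near 115°, no better than untreated PDMS.

So I must budget an hour of vacuum draining. I'll activate each dish with Ar/O2 plasma, weigh it, add the PEG and prop it mouth down at about 35° for 60 minutes under vacuum. Depth is the remaining mass divided by the floor area, 22.9 cm², and the density, 1.123 g/cm³. My ceiling of 30 μm is therefore about 77 mg.

Could I just wipe down to that weight? It might not suffice. The skin may need the floor's support, or the vacuum may remove troublesome gas or water. Neither explanation is confirmed, and the full drain works regardless.

Next come 10 minutes of argon at 50 W, about 200 nm of ethylene plasma polymer and 15 more minutes of argon. I'll return overweight dishes to the vacuum before coating and cast only on closed, matte skins.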